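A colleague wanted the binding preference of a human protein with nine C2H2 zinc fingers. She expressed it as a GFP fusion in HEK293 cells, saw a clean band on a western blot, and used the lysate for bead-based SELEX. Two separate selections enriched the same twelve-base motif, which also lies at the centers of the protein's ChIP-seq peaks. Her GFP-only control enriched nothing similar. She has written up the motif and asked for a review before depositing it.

The detail that matters is that this lysate has already produced a motif, and an independent assay supports it. Human cell lysate is a poor first bet for C2H2 arrays because most preparations give no motif at all, even when they fluoresce and blot well. Had she been starting out, or holding only a band and an unenriched library, I would have told her to make the protein in wheat germ extract.

That risk did not materialize here. The source mainly decides whether a selection works, and a protein that works from both lysate and a cell-free system generally shows the same sequence preference. Remaking this one would cost time and would be unlikely to change her answer.

Her evidence is also of the right kind. The replicate shows that enrichment is reproducible, the control argues against a bead or tag artifact, and the ChIP-seq peaks connect the motif to binding in cells. She should deposit it as planned, recording the construct, protein source and selection round. A comparison with recognition-code predictions is optional, since real motifs do not always fit them.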